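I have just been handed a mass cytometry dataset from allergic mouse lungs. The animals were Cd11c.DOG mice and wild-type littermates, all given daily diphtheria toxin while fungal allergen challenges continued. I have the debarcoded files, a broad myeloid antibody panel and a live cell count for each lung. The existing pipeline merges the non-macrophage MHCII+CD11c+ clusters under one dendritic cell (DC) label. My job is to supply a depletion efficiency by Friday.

I need to undo that merge first. Several days of CD11c-directed killing in an inflamed lung can leave more CD64+ inflammatory DCs than controls have, enough to cancel the conventional DC loss. Detecting antibodies by metal tags does not change that arithmetic. A merged CD11b+ cluster would mislead me in the same way.

I will annotate XCR1+ cDC1s, CD26-high cDC2s with their Mgl2+ fraction, and CD26-low CD64+ inflammatory DCs, using the allergic littermates as my reference. I must also check that the pipeline has not called everything CD64+ a macrophage.

Next I will multiply each cluster's share of live cells by that lung's live cell count. Efficiency is 1 − (mean transgenic count / mean littermate count), and my headline figures will be those for cDC1s and Mgl2+ cDC2s.

The offset has only narrow evidence behind it, so I will sum the cluster changes, including unlabelled cells, to see whether it happened here. A flat total would not worry me, but surviving cDC1s, plasmacytoid DCs and alveolar macrophages would.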